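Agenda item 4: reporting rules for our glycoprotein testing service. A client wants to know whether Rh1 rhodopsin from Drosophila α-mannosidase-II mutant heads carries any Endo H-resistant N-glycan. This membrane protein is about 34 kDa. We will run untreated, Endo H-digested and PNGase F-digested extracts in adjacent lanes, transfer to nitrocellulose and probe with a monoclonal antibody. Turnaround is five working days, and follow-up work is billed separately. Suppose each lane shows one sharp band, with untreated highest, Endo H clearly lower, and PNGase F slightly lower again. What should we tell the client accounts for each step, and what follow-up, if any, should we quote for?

The small second step is where your report could go wrong, because the two enzymes leave different products even when every glycan is sensitive to both. Endo H cuts within the core and leaves one GlcNAc, about 0.2 kDa, on the protein. PNGase F removes that sugar too and converts the asparagine to aspartate. On a small membrane protein, those differences in mass, charge and detergent binding can slightly alter mobility.

The strongest rival is a resistant glycan on a subset of Rh1 molecules. That would split the Endo H lane into a shifted band and a slower one. You describe a single sharp band that has moved completely, which excludes such a population down to the blot's detection limit. It also argues against partial digestion.

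Could every molecule instead carry one sensitive glycan and one small resistant one? That would give the same staircase, but it requires two occupied sites. Rh1 has two candidate sequons, Asn20 and Asn196, but only Asn20 is understood to be used in the fly. You would need nearly complete occupancy of the second site, with uniformly different processing. The genotype also points away from this, since losing α-mannosidase II tends to stall glycans in five-mannose forms that Endo H cleaves.

Insect core α1,3-fucose can block PNGase F, but a glycan that survived both enzymes could not create a gap between those lanes. Proteolysis is also a poor fit, since it would have to trim every molecule cleanly without leaving intermediates.

Tell the client that no Endo H-resistant N-glycan was detected. The first step reflects removal of Rh1's Endo H-sensitive glycan. The second is best explained by removal of the remaining GlcNAc, with conversion of asparagine to aspartate. I am fairly confident of this reading, which rests partly on Rh1 having one occupied site. Quote for no follow-up.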